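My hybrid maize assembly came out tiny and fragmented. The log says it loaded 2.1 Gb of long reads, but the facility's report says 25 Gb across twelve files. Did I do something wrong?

Most likely only one file was loaded, since 25 Gb divided by twelve is about 2.1 Gb. That's roughly 1× coverage of maize, which would explain the result. Some assemblers accept only one long-read file, so check the command or configuration.

Run seqkit stats on all twelve. If they total 25 Gb, concatenate them (cat works on gzipped files), verify the total and rerun in a fresh directory so old intermediates aren't reused. If they fall short, compare checksums, download again and ask whether the report included failed reads. If all twelve were loaded, look for a length filter or a wrong genome size causing downsampling.

Check the loaded total early in the rerun. Even 25 Gb is only about 11×, so stay with hybrid assembly and expect some fragmentation.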